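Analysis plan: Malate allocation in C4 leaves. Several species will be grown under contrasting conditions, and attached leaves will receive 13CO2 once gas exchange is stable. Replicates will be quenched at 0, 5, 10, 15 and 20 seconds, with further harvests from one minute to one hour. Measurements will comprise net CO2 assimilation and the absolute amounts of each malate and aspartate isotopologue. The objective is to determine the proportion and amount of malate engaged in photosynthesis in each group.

**Rationale.** Late labelling probably combines photosynthetic malate with other malate that acquires label over minutes. We will therefore treat 100 minus the unlabelled percentage (m0) at 30–60 minutes as an upper bound, however stable it appears. The primary estimate will use aspartate as an internal clock, since it arises from the same oxaloacetate and is nearly all photosynthetically active.

**Eligibility.** Aspartate m0 should decline in one phase towards zero, typically passing below 10–20% within two minutes. The summed 0–5 s slopes of absolute singly labelled (m1) malate and aspartate should match or exceed net assimilation. The latter check tests only the labelling itself.

**Primary estimate.** For each species and condition, we will fit malate m0 (%) = a + b × aspartate m0 (%), using one point per sample and only the 0–20 s harvests. Residuals will be inspected to confirm the initial linear window. The active percentage will be **100 − a**, reported with its confidence interval.

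**Derived quantities.** For total malate T, the active amount will be T × (100 − a)/100. We will subtract T × a/100 from the m0 amount, retain the m1–m4 amounts, and recompute percentages.

**Diagnostics.** Corrected m0 should near zero at about two minutes, and m1 should peak around 75–90%. Later negative m0 values are expected as slower pools label and will be excluded from kinetic interpretation. Early agreement with aspartate follows from the fit and will not count as validation.

**Comparison.** Because existing evidence is mixed, both estimates will be tabulated from each time course. They may be close or differ twofold or more, and no conversion factor will be transferred between groups.

**Limitations.** Slower turnover of active malate than of aspartate would cause underestimation, while substantial inactive aspartate would cause overestimation. The approach is untested at low light, and neither the pool sizes nor the slow-pool explanation has been independently confirmed.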